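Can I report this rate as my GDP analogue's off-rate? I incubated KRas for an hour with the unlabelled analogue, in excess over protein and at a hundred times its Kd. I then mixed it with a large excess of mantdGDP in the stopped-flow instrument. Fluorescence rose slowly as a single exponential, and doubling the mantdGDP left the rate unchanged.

The standard reading assigns the slow rise to analogue release, which can mislead when KRas starts nucleotide-free. Some empty protein may convert slowly from a non-binding state, requiring a competitor-free trace and possibly an extra fitted step. Your KRas, however, was already saturated with analogue, and the long incubation would have drawn any such pool into the complex. Go ahead and fit F(t) = F₀ + A(1 − exp(−kt)). Because doubling the probe leaves k unchanged, release limits the reaction, and you can report k as the off-rate.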